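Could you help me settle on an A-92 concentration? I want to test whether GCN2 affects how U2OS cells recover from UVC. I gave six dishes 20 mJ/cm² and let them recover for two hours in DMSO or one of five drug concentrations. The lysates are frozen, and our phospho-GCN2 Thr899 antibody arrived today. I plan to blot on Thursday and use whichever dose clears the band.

Blot for phospho-eIF2α (Ser51) and total eIF2α on Thursday. A-92 can block eIF2α phosphorylation while Thr899 stays strong, so trying to clear that band could make you overdose or abandon a working drug. First prepare matching unirradiated dishes, because excess A-92 can itself raise phospho-eIF2α. Take the lowest dose that holds the phospho/total ratio after UVC near the unirradiated DMSO value without raising it in the drug-only dish. Results vary between labs, so check that GCN2 knockdown gives similar suppression in your cells.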